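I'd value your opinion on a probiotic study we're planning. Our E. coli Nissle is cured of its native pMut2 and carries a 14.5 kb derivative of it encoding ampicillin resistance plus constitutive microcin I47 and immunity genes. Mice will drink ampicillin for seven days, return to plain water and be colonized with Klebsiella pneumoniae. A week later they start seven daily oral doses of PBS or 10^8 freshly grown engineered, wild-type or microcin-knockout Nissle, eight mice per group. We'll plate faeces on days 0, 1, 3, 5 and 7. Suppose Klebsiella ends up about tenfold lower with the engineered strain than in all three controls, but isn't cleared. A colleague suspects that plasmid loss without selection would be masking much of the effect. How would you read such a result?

Your backbone is Nissle's own pMut2, which persists without selection, and curing the resident copy removes its incompatible competitor. The insert could add some burden, but to mask much of the effect, plasmid-free cells would have to take over between doses. That is unlikely when 10^8 fresh producers arrive daily and have limited generations in which to lose it.

I would read the result as real but partial microcin-dependent suppression, provided the gap exceeds mouse-to-mouse variation. The wild-type and knockout controls argue against simple competition by Nissle. Incomplete clearance is unsurprising, because microcins act locally and established Klebsiella keeps growing where exposure is low. Report it as roughly a 90% reduction in faecal burden.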